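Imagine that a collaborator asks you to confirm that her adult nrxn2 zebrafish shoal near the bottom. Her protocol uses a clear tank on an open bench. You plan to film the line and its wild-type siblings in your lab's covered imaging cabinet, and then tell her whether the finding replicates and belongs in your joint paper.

You could end up contradicting a perfectly good result. Enclosure reduces or erases nrxn2 bottom-dwelling, perhaps by easing anxiety, and it brings out surface-dwelling in nrxn1 mutants. Your wild types won't tip you off, since they look the same either way. So film both genotypes in the open and in the cabinet, with fresh shoals and the same tank and water depth. Score top, middle and bottom, and ask whether the gap between genotypes changes. Send her both results, and judge the replication on the open recordings, which match her conditions.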